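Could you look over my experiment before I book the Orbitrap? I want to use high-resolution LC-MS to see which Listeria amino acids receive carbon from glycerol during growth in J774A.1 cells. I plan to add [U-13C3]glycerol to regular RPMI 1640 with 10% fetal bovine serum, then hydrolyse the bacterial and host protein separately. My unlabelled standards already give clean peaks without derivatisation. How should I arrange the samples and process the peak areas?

Regular RPMI 1640 supplies about 11 mM glucose, and that matters more than any instrument setting. Just 2.5 mM can leave both these macrophages and their bacteria without detectable glycerol label, even though the cells thrive. Glucose may hinder uptake into the host, and an Orbitrap cannot measure carbon that never arrived. I would arrange the work as follows.

1. Keep your normal medium for growing the macrophages, because they tolerate long periods on glycerol poorly.
2. Wash them when you infect, and move them to glucose-free RPMI supplemented with 20 mM [U-13C3]glycerol and 2 mM glutamine. Use a glucose-free base for every later change. Ordinary serum carries glucose, so dialysed serum is a reasonable, if unproven, safeguard.
3. Include an unlabelled infection and one with both tracer and glucose. The interference has little evidence behind it and no known threshold, so the latter checks it in your hands.
4. Collect everything at roughly six hours. Compare host survival and bacterial numbers with the glucose-fed culture.
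5. Hydrolyse the two fractions separately and integrate every carbon isotopologue, starting with alanine, aspartate and glutamate.
6. Apply a natural abundance correction suited to your resolution. For an amino acid with n carbons, percentage 13C excess equals 100 × Σ(i × fᵢ)/n, where fᵢ is the corrected fraction containing i labels.
7. Compare each bacterial value with its host value. A clear bacterial excess, particularly with triply labelled aspartate, points to direct use, which a glycerol catabolism mutant can confirm. Two blank fractions point to failed delivery.

Do not be troubled by unlabelled aromatic amino acids, since the bacteria can import them. Also report your enrichments as measured during glucose withdrawal, which may make the bacteria lean more heavily on glycerol.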